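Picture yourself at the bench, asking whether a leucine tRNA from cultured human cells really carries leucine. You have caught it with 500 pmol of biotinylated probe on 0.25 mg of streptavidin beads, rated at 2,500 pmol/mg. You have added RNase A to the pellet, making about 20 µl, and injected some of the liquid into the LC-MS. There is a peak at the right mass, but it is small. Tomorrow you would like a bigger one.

Most people would add beads, but yours already have room for all the probe. Extra beads crowd that tiny digest, and doubling them can cost over half your signal, perhaps because the enzyme works less well.

Multiply the probe amount by 1.25 and divide by bead capacity. You get 0.25 mg, so stay there and put in more RNA tomorrow.

This has not been widely tested, so try half, once and twice that mass in triplicate on one preparation. Then always use the smallest amount that gives nearly the best signal.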